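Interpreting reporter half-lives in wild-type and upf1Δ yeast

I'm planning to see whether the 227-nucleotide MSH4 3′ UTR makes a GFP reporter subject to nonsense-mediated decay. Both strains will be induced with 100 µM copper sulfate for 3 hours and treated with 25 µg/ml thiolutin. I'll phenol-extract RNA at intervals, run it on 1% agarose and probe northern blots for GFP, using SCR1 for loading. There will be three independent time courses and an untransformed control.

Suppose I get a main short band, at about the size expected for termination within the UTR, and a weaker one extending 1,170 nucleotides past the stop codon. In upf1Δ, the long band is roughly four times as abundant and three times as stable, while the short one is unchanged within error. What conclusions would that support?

A 1% agarose gel will not resolve transcripts whose ends differ by a few tens of nucleotides, so the short band may contain several polyadenylation isoforms. Could an NMD-sensitive one be hiding there? If a quarter of that band rose fourfold in upf1Δ, the total would rise by about 75%, which three experiments should reveal. Only a minor or weakly affected species could go unnoticed, and it would change neither the conclusion about the bulk of the short RNA nor that about the separately resolved long band.

The results support the long transcript being an NMD substrate. Its longer half-life in upf1Δ shows that it accumulates through slower decay, and threefold stabilisation agrees reasonably with a fourfold rise in abundance. The short RNA is a useful internal control, since it shares the promoter, copper induction and thiolutin treatment. Its unchanged behaviour argues against a general difference in transcription or RNA turnover between strains.

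The main short product, ending within the 227-nucleotide UTR, is not detectably sensitive to NMD. Sensitivity appears when the transcript extends past that region to give a 1,170-nucleotide 3′ UTR, consistent with long 3′ UTRs promoting NMD in yeast.

You can therefore conclude that the MSH4 3′ region allows production of a minor extended transcript that is degraded in a Upf1-dependent way, while most reporter RNA escapes. Report SCR1-normalised abundance and half-life separately for each band.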